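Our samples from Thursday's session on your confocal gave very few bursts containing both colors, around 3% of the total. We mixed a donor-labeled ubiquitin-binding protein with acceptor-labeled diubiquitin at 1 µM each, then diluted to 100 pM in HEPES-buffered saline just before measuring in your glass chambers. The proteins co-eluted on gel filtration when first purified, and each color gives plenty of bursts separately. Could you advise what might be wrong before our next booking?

Most likely the complex fell apart on dilution. Ubiquitin-binding proteins typically have micromolar affinities and dissociate within seconds, so they can co-elute when concentrated yet be unbound at 100 pM. Your 3% may be largely chance coincidence.

Before rebooking, measure the Kd by titrating diubiquitin from about 10 nM to 100 µM into 20 nM donor-labeled protein, following anisotropy. Compare labeled and unlabeled diubiquitin where stocks allow, in case the dye hinders binding.

If the Kd is tens of nanomolar or lower, bring 50 pM donor protein with 1 to 10 nM acceptor partner. Much more will swamp the red channel, so for weaker binding, put both dyes on diubiquitin and add unlabeled partner at ten times the Kd, which reports binding through conformational change. Include 0.01% Tween 20 to limit losses to the glass.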